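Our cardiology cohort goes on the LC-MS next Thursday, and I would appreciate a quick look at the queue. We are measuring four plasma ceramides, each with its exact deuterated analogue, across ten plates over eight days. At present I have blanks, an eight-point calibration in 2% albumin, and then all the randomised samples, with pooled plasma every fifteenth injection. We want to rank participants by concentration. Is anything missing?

Repeat that calibration with every plate and at the end. Exact analogues can still leave ceramide area ratios drifting, so with only Thursday's curve, someone's rank could partly reflect their injection day. A slope increase of one tenth inflates results by about one tenth.

Give each series its own linear fit, weighted by 1/concentration. Read every sample from the acceptable curve nearest its injection, subtracting the intercept from the ratio and dividing by the slope. Not every run drifts, so inspect the slopes over time and confirm that pooled plasma stays level before ranking anyone.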